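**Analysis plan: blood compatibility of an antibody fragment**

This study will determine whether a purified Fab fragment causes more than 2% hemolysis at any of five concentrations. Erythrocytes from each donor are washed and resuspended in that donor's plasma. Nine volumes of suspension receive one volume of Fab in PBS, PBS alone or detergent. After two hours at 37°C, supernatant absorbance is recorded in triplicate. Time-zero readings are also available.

**Baseline.** A vehicle control can overstate background when washed cells are incubated without protein, because a test protein may protect against lysis that continues in the control. Such assays need a matched inert protein to define zero. Here the cells are returned to plasma, so vehicle and Fab wells alike contain abundant protein. The PBS vehicle wells will therefore define 0% hemolysis, and no albumin control is needed.

**Calculation.** Triplicate absorbances will be averaged for each donor and condition. Percent hemolysis will be 100 × (A_Fab − A_vehicle) / (A_detergent − A_vehicle), where A is the mean absorbance. Using each donor's own controls also accounts for the color of that donor's plasma. Time-zero readings will be used to identify samples damaged before incubation.

**Interpretation.** We will present individual donor values and the mean with its confidence interval at each concentration. A concentration will meet the criterion if the upper confidence limit is below 2%. Readings indistinguishable from vehicle will be reported as no detectable hemolysis in plasma under these conditions.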